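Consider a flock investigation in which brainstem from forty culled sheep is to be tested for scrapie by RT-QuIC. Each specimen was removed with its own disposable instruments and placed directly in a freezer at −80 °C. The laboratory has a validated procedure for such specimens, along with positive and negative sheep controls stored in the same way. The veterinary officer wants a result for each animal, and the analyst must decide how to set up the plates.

The laboratory's existing procedure is the right choice. The point to establish before using it is how the tissue was preserved and sampled.

Brain that has been fixed in formalin and embedded in paraffin needs special handling. It loses much of its seeding activity, which encourages heavy loading, yet after dewaxing even negative samples can react at tissue dilutions of 10⁻² or 10⁻³. A microtome can also pass prions between blocks. Such work calls for separate new blades for trimming and sampling, followed by selection of one dilution against many matched negatives.

These sheep specimens went straight into the freezer and shared no cutting tools. Neither dewaxing nor a microtome enters their history, so the analyst proceeds normally.

1. Prepare a homogenate from each specimen at the prescribed concentration, using a separate tube and clean consumables.
2. Dilute it to the level already validated for frozen sheep brainstem. Count the homogenate itself in the calculation, so that a 10% preparation is 10⁻¹ tissue. Dilution matters here because concentrated frozen brain inhibits amplification.
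3. Load the prescribed number of replicate wells, with the positive and negative sheep controls on every plate.
4. Run the plates with the established substrate, temperature, shaking cycle and reader settings.
5. Confirm that the controls meet their acceptance criteria. Investigate and repeat any plate that fails.
6. Apply the existing threshold and replicate rule, and repeat equivocal samples as the procedure directs. If inhibition is suspected, test a further dilution.
7. Report each animal's result, and arrange any confirmation that the testing program requires.

There is no reason to derive a new working dilution or to borrow a cutoff developed for paraffin blocks. Those settings do not transfer to frozen tissue, and the laboratory's own validation already covers the material in hand.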